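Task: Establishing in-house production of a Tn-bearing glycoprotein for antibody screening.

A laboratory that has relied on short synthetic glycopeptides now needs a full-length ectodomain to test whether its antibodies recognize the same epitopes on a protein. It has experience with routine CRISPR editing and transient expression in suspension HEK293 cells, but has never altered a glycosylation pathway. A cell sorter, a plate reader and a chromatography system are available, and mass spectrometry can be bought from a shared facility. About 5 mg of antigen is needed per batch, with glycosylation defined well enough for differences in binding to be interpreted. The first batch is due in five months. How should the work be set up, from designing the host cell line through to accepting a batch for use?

Knock out C1GALT1, the core 1 synthase, in the existing suspension HEK293 line, which blocks core 1 extension and leaves Tn. Knocking out its chaperone COSMC also gives mostly Tn, but can leave a little core 1 that PNA misses. This is not seen in every lab, so check any COSMC line by MS. Deliver two or three early coding guides as Cas9 ribonucleoproteins, then sort single VVA-bright cells after 7 to 10 days. Bank three well-growing clones with all alleles disrupted and no PNA staining after sialidase. Allow ten weeks, or obtain an established knockout if licensing is quicker.

Meanwhile, test a secreted, His-tagged ectodomain in parental cells, which also provides an extended-glycan control. In month three, run 30 to 50 mL knockout pilots and check them by MS, searching for core 1 (Hex1HexNAc1, +365.1322 Da) alongside Tn (HexNAc, +203.0794 Da). Size production from the purified yield with a twofold margin, typically 1 to 2 L. In month four, harvest around day five at high viability and purify by nickel affinity and size exclusion, leaving month five for testing and a repeat.

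Remove any sialyl-Tn with sialidase before polishing. If key sites are underoccupied, fill them in vitro with a suitable GalNAc transferase and UDP-GalNAc.

Set acceptance limits beforehand, for example 95% purity and monomer, at least 95% of O-glycans as Tn, and VVA and reference antibody EC50 values within twofold of a retained batch. Require EThcD mapping of the actual epitopes, because lectin binding cannot show which sites are occupied. Screen alongside the synthetic glycopeptides and an enzymatically deglycosylated aliquot.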